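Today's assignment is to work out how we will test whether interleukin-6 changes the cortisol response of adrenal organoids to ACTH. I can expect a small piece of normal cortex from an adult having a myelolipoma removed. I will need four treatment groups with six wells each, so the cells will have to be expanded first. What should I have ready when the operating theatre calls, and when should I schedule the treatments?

I will get only one chance with this tissue, so the culture format matters most. Our usual Matrigel domes would waste it, since adult human adrenocortical cells grow adherently there and most disappear at passaging. Left in suspension, they build organoids that I can split and that answer ACTH with more cortisol.

That means preparing low-adhesion plates. I will treat 24-well plates with 1.6% Pluronic F-127 in PBS for 2 hours at room temperature and rinse twice with PBS. Pieces of 2–5 mm³ will go into 500 µL of collagenase I at 1,000 U/mL for 30 minutes at 37°C. After quenching with 10% FBS and filtering at 70 µm, I will seed 30,000 cells per well with no matrix. My organoid medium needs WNT3A and EGF for early growth and FGF2, FGF7 and FGF10 for structural integrity, with a change every 3 days.

Expansion drops off markedly after about passage three. I will count at each split, try pacing the splits by those counts, and schedule all 24 treatment wells for passage three at the latest.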